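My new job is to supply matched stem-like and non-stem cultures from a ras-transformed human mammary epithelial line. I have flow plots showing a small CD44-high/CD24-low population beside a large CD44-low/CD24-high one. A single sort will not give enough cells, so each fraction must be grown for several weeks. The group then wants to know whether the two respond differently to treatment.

My biggest decision is what to grow them in. I would instinctively choose mammosphere medium, because it enriches stem-like cells in suspension. But it does that largely through the death of non-stem cells, which tells me nothing about holding a state. On adherent plastic, it lets stem-like cells generate epithelial CD44-low/CD24-high cells within two weeks, and the sorted non-stem cells die. Complete medium with serum can keep both attached fractions true to type for roughly a month.

I will therefore sort each to above 99.5% purity and grow them attached in DMEM:F12 (1:1) containing 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin and 0.5 µg/mL hydrocortisone, plus penicillin/streptomycin. Puromycin at 1 µg/mL goes in only if our line is resistant. No optimal density or split interval is established, so I will set those from each fraction's measured growth.

Every week, and on treatment day, I will stain for CD44 and CD24, gating against the parental line. My stem-like cells should stay mesenchymal, vimentin-positive and cytokeratin-14-negative. If I see epithelial islands or climbing CD24, I will check the medium before booking another sort.

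I also need a functional check. Spare cells will go into ultralow-attachment 96-well plates in mammosphere medium, at 5,000 per well, for seven days. After dissociation and reseeding, I expect new spheres from the stem-like fraction and only tiny aggregates from the other.

The evidence is narrow, and other labs' findings are mixed. Serum itself may not be the stabiliser, since the media differ in several ingredients, and other serum-free recipes might work. If our line or medium differs, I will first give both fractions 14 days in each candidate and compare viability, markers and morphology.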